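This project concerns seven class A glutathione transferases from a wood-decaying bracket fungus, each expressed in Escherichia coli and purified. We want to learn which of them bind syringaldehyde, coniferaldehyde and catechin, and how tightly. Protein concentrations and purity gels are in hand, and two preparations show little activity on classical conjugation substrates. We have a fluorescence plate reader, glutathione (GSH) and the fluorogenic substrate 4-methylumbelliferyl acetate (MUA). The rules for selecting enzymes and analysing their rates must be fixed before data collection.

**Primary rule.** An isoform will qualify if it cleaves MUA either with or without GSH. Fungal class A enzymes can turn this ester over unaided, and GSH stimulates some while suppressing others below detection. Treating GSH-free wells as negative controls would therefore discard usable proteins. All seven will be tested.

1. **Reactions.** Wells will hold 2 µM enzyme and 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0, with zero or 5 mM GSH. Each condition gets its own enzyme-free blank, because GSH also cleaves MUA.

2. **Readings.** We will read each minute for an hour (excitation 355 nm, emission 460 nm). Without GSH, we expect a few to a few tens of micromolar product, so nanomolar enzyme could be missed.

3. **Scoring.** Initial slopes must clearly exceed the matching blank. A mock purification will test for host esterase, and product must exceed the enzyme concentration. A GSH titration will distinguish suppression from signal lost in a higher blank.

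4. **Kinetics.** We will fit kcat and Km in both conditions over 10–800 µM MUA, because increases in both can cancel at one concentration.

5. **Binding.** Without GSH, we will vary MUA (S) up to 500 µM and ligand (I) up to 10 mM, solubility permitting. To obtain Ki, we will compare competitive inhibition, v = Vmax·S/[Km(1 + I/Ki) + S], with noncompetitive inhibition, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Product standards containing each ligand will reveal quenching.

6. **Fallback.** If GSH does not compete with MUA, the ester may report another site. We will then try displacement of 8-anilino-1-naphthalenesulfonate (3 µM protein, excitation 385 nm, emission 475 nm), first confirming that GSH displaces it. Some isoforms may suit neither probe.

**Limits.** Support comes from few fungi and one GSH concentration. Overlap between the MUA and GSH sites is inferred from kinetics, so we will present it only as a likely explanation for suppression.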